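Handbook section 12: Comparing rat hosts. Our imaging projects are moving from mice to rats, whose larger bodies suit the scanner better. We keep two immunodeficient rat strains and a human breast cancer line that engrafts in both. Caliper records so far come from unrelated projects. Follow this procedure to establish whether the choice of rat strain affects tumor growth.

1. Randomize rats within each strain to flank or mammary fat pad implantation, because either site alone can hide a host effect. In mice, one breast line can reveal strain differences only subcutaneously and a stromal gene's effect only in the fat pad. That evidence is narrow, so check it in rats.
2. Pilot both sites to set dose, timing and group sizes, since mouse values may not transfer.
3. Match sex, age, cell preparation and dose so that these cannot masquerade as site effects. Omit Matrigel unless engraftment requires it, as it might mask stromal differences.
4. Calculate volume as length × width²/2. Compare sites before ulceration or necrosis distorts the measurements.
5. Model log volume against strain, site, time and their interactions, with rat as a random effect. Test the strain-by-site interaction, because significance at just one site does not establish that the sites differ.
6. Report strain ratios and confidence intervals for each site. Equal growth applies only to the site, dose and time tested.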